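Fewer autophagy puncta alone do not establish the blocked step

In Arabidopsis seedling roots starved of nitrogen and carbon for 30 minutes in the presence of the PI4-kinase inhibitor phenylarsine oxide (PAO, 60 μM), the fluorescently tagged early autophagy proteins ATG5, ATG4a and ATG18a show far fewer puncta than in solvent controls. The proteins look cytosolic, yet a pool of each remains in the crude membrane pellet, where ATG5 even accumulates without a change in its total level. The usual reading of diffuse fluorescence is failed recruitment, but stopping there overlooks this pool and risks naming the wrong step.

One unproven possibility is that the proteins sit on stalled autophagosome precursors too small to appear as puncta. Alternatively, PAO, which reacts with thiols, could make them aggregate or stick to unrelated membranes while recruitment really does fail.

By default, report fewer puncta, and fractionate identically treated tissue before interpreting the drop. A workable recipe is to clear the lysate twice at 1,600 × g for 15 minutes, then spin at 137,000 × g for 20 minutes. Blot lysate, supernatant and pellet for the early proteins, with PIP2;7 and UGPase as membrane and soluble markers.

Measure ATG8 lipidation separately. Running the pellet on a 13% gel with 6 M urea works, with an atg5 null mutant to identify the lipidated band. Sample about 30 minutes into starvation, since degradation lowers that band by 3 hours in wild type without inhibitor.

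To check a retained pellet signal, compare induced and uninduced tissue, each with and without treatment. Add 1% Triton X-100 to half of each lysate before the high-speed spin, confirming that it releases the membrane marker. If the signal in treated tissue depends on induction and is released by detergent, report membrane association despite fewer puncta, leaving the membrane unidentified. If it resists detergent or is just as strong without induction, do not count it as evidence of recruitment.

The mismatch does not extend to ATG8 under PAO, whose puncta and lipidated form fall together. In plants lacking ATG13, however, ATG8 reportedly looks diffuse while lipidated and accumulating in membranes. With other treatments, tissues or species, or untagged early proteins, allow for a mismatch and take both measurements.

If an early protein's puncta and pellet signal fall together while its total level holds, conclude that its recruitment or retention is impaired. If they disagree, report both alongside the lipidation result and leave the blocked step open.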